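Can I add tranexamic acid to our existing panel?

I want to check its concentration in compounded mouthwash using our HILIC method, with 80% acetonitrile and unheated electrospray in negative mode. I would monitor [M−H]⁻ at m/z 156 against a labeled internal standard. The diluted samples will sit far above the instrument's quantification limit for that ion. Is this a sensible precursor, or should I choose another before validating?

Yes, it is sensible. Precursor choice becomes a trap for this compound in positive mode, where an unheated source and acetonitrile-rich eluent produce mostly [M+ACN+H]⁺. Someone monitoring only [M+H]⁺ there misses most of the signal, and should scan through the column for the ion 41 units higher.

Your panel runs in negative mode, where that adduct is absent. The high acetonitrile content therefore gives you no reason to add an adduct transition or reduce the flow. Negative mode does give a weaker signal, but your samples will be far above the quantification limit, so changing polarity would buy sensitivity you don't need.

Prepare calibrators that bracket the diluted mouthwash, add the same amount of labeled standard to each vial, and plot the area ratio of the two deprotonated ions against concentration. Run a drug-free formulation to check for interference from flavorings and preservatives, and use spiked formulation to establish accuracy and precision. Keep m/z 156 and validate as you normally would.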